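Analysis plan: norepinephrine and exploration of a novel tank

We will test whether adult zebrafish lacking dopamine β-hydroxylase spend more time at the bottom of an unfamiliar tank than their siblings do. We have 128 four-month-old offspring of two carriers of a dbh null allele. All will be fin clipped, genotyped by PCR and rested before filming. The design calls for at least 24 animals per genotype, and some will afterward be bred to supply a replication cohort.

The behavioral comparison depends on the homozygotes surviving genotyping. Adult dbh−/− fish often die after the standard 0.16 mg/ml tricaine but survive 0.08 mg/ml, so the entire cohort will receive 0.08 mg/ml, beginning with the first animal. We expect only 32 homozygotes. The standard dose could leave too few to film, and the survivors might be unrepresentative. Lowering it after a death would come too late, since other mutants could already have been exposed.

1. We will mix 10 ml of 4 mg/ml buffered tricaine with 490 ml of system water.
2. Fish will enter singly and be clipped once they lose equilibrium and ignore a gentle tail pinch, with gill movements still regular.
3. Slow induction will not prompt a stronger bath, because intermediate doses have not been shown to be safe. Fish that remain responsive will recover unclipped, pending veterinary advice.
4. Clipped fish will go directly into fresh system water, with gill flushing if breathing falters. We will observe them until they swim normally, later that day and the next morning.
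5. Any dead fish will also be genotyped, and deaths and recovery times will be tabulated by genotype. Losses concentrated in homozygotes will implicate the procedure.
6. The homozygote count will be compared with N/4 = 32, with a standard deviation of √(3N/16), or about 4.9.
7. We will then compare bottom time among genotypes, treating each fish as one observation and reporting all losses alongside the estimates.

The replication cohort will come from heterozygous parents, because adult homozygotes sometimes die during or shortly after mating.

The reduced dose rests on one laboratory's routine experience, without a dose-response curve. Step 5 will show how well it serves in our facility.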